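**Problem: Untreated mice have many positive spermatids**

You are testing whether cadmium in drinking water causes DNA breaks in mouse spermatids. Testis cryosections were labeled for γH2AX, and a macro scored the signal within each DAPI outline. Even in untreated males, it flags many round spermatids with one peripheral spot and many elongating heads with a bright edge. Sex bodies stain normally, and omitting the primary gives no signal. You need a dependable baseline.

Such readings can arise when an outline captures light from the adjoining acrosome, which anti-γH2AX may recognize. They can also reflect real γH2AX, which is expected during remodeling at around steps 9–12. Your controls would look the same either way. Acrosomal binding has not been established, and laboratories differ over its appearance in round spermatids, so diagnose it locally.

**Test.** Counterstain untreated tissue with fluorescent peanut agglutinin, using sequential imaging and single-label controls. Step through stacks at roughly 0.3 µm intervals and inspect side views. Note the stages at which γH2AX takes the shape of the acrosome.

**Fix.** At those stages alone, grow the acrosome mask by the measured optical blur and remove it from the nuclear mask. Count foci or measure background-subtracted intensity in what remains, always between equivalent steps. Leave the other stages unmasked.

**Verify.** Recalculate each animal with no mask and with a larger margin, and tabulate removed volume and unscorable cells by group. Back up any cadmium effect with a different γH2AX antibody and a direct break assay.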